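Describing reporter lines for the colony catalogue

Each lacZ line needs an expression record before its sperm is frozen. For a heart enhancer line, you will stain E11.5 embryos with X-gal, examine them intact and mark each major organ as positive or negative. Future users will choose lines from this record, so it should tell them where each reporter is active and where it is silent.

1. Rescore the liver deliberately, blind to annotations. Some supposedly heart-specific enhancers also act there, judging from expert inspection and unquantified images of individual embryos.
2. Try enhancers accessible in fetal liver first, since the known cases share that feature. This screen is unproven and cannot clear the others.
3. Section a few apparent negatives beside stained liver-positive and nontransgenic embryos, because whether sections outperform careful rescoring is unsettled.
4. If only sections reveal reporter-specific stain, section before recording a negative liver. If both agree, keep scoring whole mounts, checking each liver.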